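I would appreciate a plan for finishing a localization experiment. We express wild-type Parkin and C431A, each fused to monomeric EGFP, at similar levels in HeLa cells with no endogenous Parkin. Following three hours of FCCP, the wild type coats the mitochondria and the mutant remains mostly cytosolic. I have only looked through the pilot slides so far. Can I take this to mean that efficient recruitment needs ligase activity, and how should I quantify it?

Yes, that is the right reading, and your present constructs are suitable.

The time to distrust this assay is when Parkin carries a tag that self-associates. Dimeric GST or oligomeric Ash lets inactive Parkin build up on the small amount of phospho-ubiquitin already available, bypassing the need to make more. People use that multivalency on purpose to trap E2 partners. Your tag is monomeric EGFP, so it supplies no such help, and you can proceed with the standard comparison.

1. Plate cells for both constructs together, with an FCCP well and a matched vehicle well for each. The vehicle wells show the baseline distribution.
2. Treat for three hours, as in the pilot. Then fix all wells together and stain a mitochondrial protein such as TOMM20, which remains detectable after the membrane potential is lost.
3. Acquire images with identical settings, and choose cells within the same range of green brightness. This keeps expression differences from passing for recruitment differences.
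4. Decide beforehand what counts as translocation, such as clear enrichment of green signal on the mitochondrial marker over the surrounding cytosol. Code the files so that the scorer does not know the condition.
5. Score over 100 cells per condition in each of three independent experiments. Divide the number showing translocation by the number scored, and plot one value per experiment for each condition.
6. Compare mutant with wild type after FCCP. Strong wild-type recruitment confirms that depolarization and PINK1 signaling worked.

If the pilot pattern holds, report that catalytic activity is needed for efficient recruitment under these conditions. Active Parkin deposits ubiquitin, PINK1 phosphorylates it, and the new sites attract further Parkin. C431A lacks that amplification. Describe its recruitment as poor, since a little binding may go unseen against the cytosolic signal, and state that the result applies to overexpressed protein at three hours.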